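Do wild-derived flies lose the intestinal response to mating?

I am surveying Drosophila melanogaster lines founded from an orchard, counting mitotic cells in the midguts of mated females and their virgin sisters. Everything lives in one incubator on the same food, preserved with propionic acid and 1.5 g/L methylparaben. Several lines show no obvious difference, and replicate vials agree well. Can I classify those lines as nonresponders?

Not yet. Look at the absolute counts and ask whether the mated females are low or the virgins are high. High virgins could be reacting to their vials. Even preserved food can develop a mucous microbial layer under virgins, and gut infection can multiply mitoses severalfold. Agreement between replicates will not expose this if most virgin vials have the layer.

Examine the food every day at your normal density and temperature. Should you see film, raise methylparaben to about 3 g/L for virgins and mated sisters alike, keeping solvent equal. Flip both every one or two days, and sooner if film returns. Run the original conditions alongside. A fall in virgin counts that uncovers a mating difference points to husbandry.

If both groups are low on clean food, verify that mating occurred, reconsider the dissection time, and include a strain known to respond. Call a line a nonresponder only when its confidence interval, calculated across vials, rules out a meaningful increase.

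The higher dose comes from practice and lacks a controlled comparison, so watch survival and egg output in each line. Skip it if your vials are clean and virgin counts are already low.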